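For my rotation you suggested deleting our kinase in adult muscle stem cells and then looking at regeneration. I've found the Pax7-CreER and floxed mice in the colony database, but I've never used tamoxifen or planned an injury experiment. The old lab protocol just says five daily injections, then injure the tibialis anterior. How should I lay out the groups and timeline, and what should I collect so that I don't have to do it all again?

Compare Pax7-CreER/+; flox/flox mice with Pax7-CreER/+ mice carrying the wild-type kinase, all given tamoxifen. This controls for the drug and the driver, which in some lines disrupts Pax7. Plan on six per genotype per time point, aged 10 to 16 weeks and balanced for sex.

1. Check that your animal protocol covers everything, and breed in a tdTomato reporter if available.
2. Inject tamoxifen intraperitoneally at 75 to 100 mg/kg daily for five days. Dissolve it at 20 mg/mL in corn oil at 37°C, protected from light.
3. Wait one to two weeks. Pilot three mice per genotype, confirming deletion in sorted satellite cells, since whole muscle will mask it.
4. Under anaesthesia, with analgesia, inject one tibialis anterior with 50 µL of 1.2% barium chloride or 10 µM cardiotoxin. Leave the other uninjured.
5. Collect at day 5 for Pax7, myogenin and embryonic myosin, day 14 for fibre size, and day 28 for fibrosis and stem cell numbers. Give EdU four hours before the first harvest.
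6. Weigh both muscles and freeze them in nitrogen-cooled isopentane, prefixing any intended for tdTomato imaging. Bank tissue for DNA and RNA.

Cells that escape deletion can take over and hide a phenotype, so consider tamoxifen chow during regeneration. If self-renewal interests you, reserve a group for reinjury at day 28. Practise injecting dye into a carcass first.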